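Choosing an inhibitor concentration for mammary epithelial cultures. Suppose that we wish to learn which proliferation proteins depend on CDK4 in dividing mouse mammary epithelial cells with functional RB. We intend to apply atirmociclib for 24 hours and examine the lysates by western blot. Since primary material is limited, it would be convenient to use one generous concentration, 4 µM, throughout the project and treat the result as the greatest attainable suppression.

A higher inhibitor concentration does not always leave less protein. When RB-proficient prostate cancer cells receive atirmociclib for a day, E2F-regulated proteins decline at lower doses, but several are partly restored at 4 µM. The drug may inhibit other CDKs and move cells into G2/M, where proteins such as cyclin B1 are plentiful, or it may act on another target that affects protein synthesis or degradation. Mouse mammary cells need not respond in the same way, and inhibition constants are no reliable guide to whether they will. A single dose would conceal any such recovery, making a CDK4-dependent protein look only weakly responsive.

Spend some material on a preliminary comparison.

1. Prepare triplicate cultures with vehicle, 4 µM and a few lower concentrations, for example 0.1, 0.3 and 1 µM. Keep solvent constant and treat for 24 hours.

2. Include an RB-deficient line, in which growth inhibition points to effects outside the CDK4–RB pathway. Also titrate a more selective inhibitor, such as AU2-94.

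3. Divide each harvest. Blot one portion for phospho-RB, cyclin B1, FOXM1 and TK1, and stain the other for DNA content. Both measurements are needed, as proteins can recover without evident G2/M accumulation.

4. Measure growth in parallel cultures at the same concentrations.

5. Plot normalised band intensities and cell-cycle fractions against dose without imposing a falling curve. Compare the top dose directly with those below it, and do not dismiss a reproducibly stronger band as a faulty blot.

Retain 4 µM if the markers remain suppressed, the G2/M fraction does not increase and the RB-deficient cells grow normally. If any of these conditions fails, a reduced dose is a practical way to study CDK4, even though it may still affect other kinases. In that event, run the mammary project at a lower concentration that both suppresses the markers and produces G1 arrest.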